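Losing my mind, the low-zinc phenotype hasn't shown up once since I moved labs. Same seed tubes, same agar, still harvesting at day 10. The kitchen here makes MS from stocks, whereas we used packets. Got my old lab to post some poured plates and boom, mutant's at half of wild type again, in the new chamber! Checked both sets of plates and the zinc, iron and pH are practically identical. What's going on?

The posted plates point to the medium, and my bet is citrate in the packets. Standard MS has none, but a premix can contain it. It chelates metals and can bring out a mutant's zinc defect without changing the plates' metal totals. That may not hold for your packets or mutant, so ask the supplier for the full composition, including chelators and stabilisers. Check which genotype moved, and compare the kitchen's recipe and bottles too:

- EDTA also changes zinc availability. Full-strength MS needs 37.3 mg/L disodium EDTA dihydrate and 27.8 mg/L ferrous sulfate heptahydrate. Look for a different EDTA salt, or EDTA added to already chelated iron.
- Another stock could be off, particularly phosphate, manganese or calcium. Check hydrates and precipitates, and remake anything doubtful.
- Their "MS" may differ in strength, sucrose, MES or autoclaving. Without MES, matching pH values can diverge as roots grow.

Sow both genotypes on packet medium, kitchen medium with 0, 50 and 100 µM citrate, and kitchen medium with fresh iron-EDTA, all pH-matched and autoclaved together. If citrate restores the phenotype, report it as citrate-dependent at day 10, and keep kitchen MS as your baseline with citrate as a treatment. If fresh iron-EDTA does, replace that stock. If only packets work, swap the other stocks one at a time. If even packets fail, look at the water and autoclave cycle. Add a later harvest, since the defect may emerge with age without citrate.

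Meanwhile, order your old packets, all from one lot, so you can get back to experiments.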